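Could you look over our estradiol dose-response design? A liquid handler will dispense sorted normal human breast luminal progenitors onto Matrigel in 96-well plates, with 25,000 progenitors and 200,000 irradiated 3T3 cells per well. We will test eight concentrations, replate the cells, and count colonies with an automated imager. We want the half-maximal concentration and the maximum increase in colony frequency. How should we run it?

Take the 3T3 cells out of the gels and double the progenitors. Fibroblasts can lift the bottom of your curve almost to its top, leaving little of a roughly twofold response to fit. Automated counting cannot restore that range, and dense progenitors should persist unaided.

1. Run a colony assay on the sorted input.
2. Set 50 µL of phenol red-free, growth factor-reduced Matrigel in each well and dispense 50,000 progenitors.
3. Grow them for seven days in phenol red-free SF7 with 100 µg/mL bovine pituitary extract.
4. Remove the extract and treat for seven days, matching ethanol throughout. Include vehicle, a series containing 10 nM estradiol, and 500 nM fulvestrant with and without that dose. Feeding every two to three days is sensible, though untested.
5. Dissociate, count, and plate every arm identically on feeders.
6. Divide colonies by epithelial cells plated and fit against log dose. For absolute expansion, use (final frequency × cells recovered) / (input frequency × cells seeded).
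7. Inspect the controls. Vehicle well above input suggests background stimulation. Fulvestrant should cancel the gain. If it takes frequency below vehicle, check viability and consider residual estrogen in the matrix.
8. Give spare established gels 48 hours in phenol red-free medium with 5% charcoal-stripped serum, then estradiol or vehicle for 24 hours. Read PGR, GREB1, H19 and ESR1 together, and consider a day-seven sample. Estradiol generally induces PGR, but never exclude a culture solely for unchanged PGR and TFF1.

Support for these conditions is modest and experience differs among labs. Before the full run, repeat the control arms and the 10 nM dose with 200,000 feeders at the same epithelial density. Pilot feeder-free survival too if your cells are sorted without preculture.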